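# Genotyping nuclei from nanopore reads

A known heterozygous somatic variant can be genotyped using nanopore amplicons from 10x single-nucleus cDNA. In human cortical dysplasia with MTOR variants, matching cell barcodes and taking a consensus can call roughly two to ten times as many mutants among genotyped nuclei as bulk DNA predicts. PIK3CA calls can instead fall below the prediction. Whether the excess affects other genes, whole cells or other long-read platforms is not established.

The cause is unproven. Chimeras or barcode and UMI errors might create spurious molecules. Alternatively, base errors or allele bias might affect real molecules, which UMI matching would not correct.

Amplify the barcode, UMI and variant site from unfragmented cDNA. Sequence the same cDNA pool on Illumina at about 50,000 read pairs per nucleus. Build a permissive set requiring a barcode match, and a strict set also requiring each UMI to appear in the Illumina data for the target gene. Genotype each separately, for example with scMosaicHunter. Expect even permissive calls to cover only about a fifth of nuclei, possibly fewer for weakly expressed targets.

A workable approach is to identify carrier cell types from strict calls, then use permissive calls to compare expression only within those types, where false calls may remain. Strict calling has not been shown to remove the excess and may miss carrier types, so leave sparsely genotyped types unresolved.

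With both alleles equally expressed, the expected mutant fraction is roughly 2 × VAF × mean(1 − 0.5^n), where VAF is the bulk variant allele fraction and n is each genotyped nucleus's UMI count at the site. Tissue sampling and uneven capture can shift this, so look for severalfold differences.

Check both sets against this expectation for each sample and target:

- If both fit, proceed.
- If only permissive calls are high, confirm expression effects with strict calls.
- If strict calls are high, remeasure VAF and run verified variant-free material.
- If calls are low, treat reference-only nuclei as uncertain.

Without VAF, use strict calls provisionally.

Do not assume microglia are a negative control, because labs disagree on whether they carry the variant in cortical dysplasia. Variant DNA can appear in microglia-enriched sorted nuclei, including in MTOR and PIK3CA cases, though this is unconfirmed and sorting impurity could explain it. Single-nucleus DNA genotyping can find no mutant microglia, but small samples cannot exclude rare carriers.

Tighten read and UMI support thresholds when mutant calls greatly exceed the bulk expectation or appear in independently verified negative cells. If mutant microglia survive strict calling, check DNA, ideally in single nuclei, before filtering them away.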